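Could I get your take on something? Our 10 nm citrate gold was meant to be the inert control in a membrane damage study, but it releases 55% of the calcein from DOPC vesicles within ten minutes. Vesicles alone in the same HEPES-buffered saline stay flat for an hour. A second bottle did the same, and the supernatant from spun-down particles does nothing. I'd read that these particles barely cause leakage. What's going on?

My best bet is real leakage that needs both gold and salt. Citrate gold binds and bends DOPC with little leakage in low salt, but can release dye rapidly in 100 mM NaCl. Your flat saline blank cannot reveal this joint effect. Salt may stiffen the bilayer or aggregate the gold, but the mechanism is unsettled. Your controls largely exclude soluble contaminants. Try these in order:

1. Repeat the leakage assay with iso-osmotic sucrose replacing the salt, including a gold-free control. If release disappears, report it as salt-dependent. Also add gold to each buffer alone. A purple colour or rising absorbance at 650 nm shows aggregation.
2. Check for overdosing. Calculate particles per vesicle (about 80,000 lipids per 100 nm vesicle), compare with the doses you read about, and try tenfold less.
3. Check your normalisation. Gold can absorb and quench calcein fluorescence, so measure free calcein with gold, before and after detergent.

For an inert control, I'd coat the gold overnight with excess 5 kDa PEG-thiol, wash twice, and confirm that it stays red and causes no leakage in saline.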